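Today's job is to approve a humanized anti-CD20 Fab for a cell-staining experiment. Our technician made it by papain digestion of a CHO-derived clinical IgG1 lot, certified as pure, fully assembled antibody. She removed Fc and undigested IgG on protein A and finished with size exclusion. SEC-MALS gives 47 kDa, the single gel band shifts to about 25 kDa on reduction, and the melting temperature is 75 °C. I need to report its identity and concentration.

Is there any reason to doubt that this 47 kDa protein is Fab? There would be if the cells had expressed Fd and light chain as separate pieces. Some humanized heavy chains slip past BiP by pairing with each other, and the secreted Fd homodimer looks like Fab by size, gel pattern and melting temperature.

This material, however, was cut from IgG already verified as pure and fully assembled. Each arm had its light chain before digestion, and papain cleaves at the hinge without exchanging partners. There is no source of Fd homodimer here, so the usual reading holds and I do not need extra pairing experiments.

What matters for a digest is leftover IgG, Fc, overdigestion and aggregation. The protein A step, size exclusion and clean gel address those. I will measure absorbance at 280 nm against the final buffer, calculate concentration with the Fab's own extinction coefficient, and approve it as Fab. The staining can then be titrated as usual on CD20-positive and CD20-negative cells.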